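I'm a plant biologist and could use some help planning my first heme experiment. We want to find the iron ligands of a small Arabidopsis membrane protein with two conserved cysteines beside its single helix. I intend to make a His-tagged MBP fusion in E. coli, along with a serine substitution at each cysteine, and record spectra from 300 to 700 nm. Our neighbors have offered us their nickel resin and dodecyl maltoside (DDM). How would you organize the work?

Begin with the wild type, and purify it under two detergent conditions before you commit the mutants to either. An MBP-fused fragment of human transferrin receptor shows the split Soret band of two cysteine thiolates with a Triton X-100 recipe, but with a DDM recipe it peaks near 385 nm, much as its cysteine mutants do in Triton. Some membrane fragments are unaffected, so you need to find out whether DDM alone would hide a site in yours.

1. Get fresh Triton X-100 and keep it at 4 °C away from light, since peroxides change heme spectra.

2. Divide one wild-type membrane preparation in two. Extract one part with 1% Triton and put 0.1% in all later buffers. In parallel, extract the other with 2% DDM and put 0.2% in later buffers.

3. Purify through the MBP tag on amylose, eluting with maltose. The imidazole used with nickel resin displaces cysteine ligands and can erase the split in either detergent. If you do use nickel, remove the imidazole thoroughly before measuring.

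4. Scan each sample against its matching buffer. Compare band shapes, looking for paired peaks near 370 and 450 nm.

5. If the shapes match, choose the more convenient recipe for all three proteins. Your neighbors' DDM would then be fine.

6. If they differ, repeat both purifications and include a third portion extracted in 1% DDM and kept in 0.1%. Detergent type is implicated if both DDM samples differ from Triton, and concentration if only the higher one does. If the difference disappears on repeating, look to the preparation.

7. If only one recipe reliably yields the paired peaks, purify the wild type and both mutants side by side with that same detergent at those same concentrations. Loss of the split in a mutant supports that cysteine as a ligand.

These spectra won't establish the coordination in a plant membrane, so state the assignment for the purified fusion and show its wild-type spectrum from both recipes.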